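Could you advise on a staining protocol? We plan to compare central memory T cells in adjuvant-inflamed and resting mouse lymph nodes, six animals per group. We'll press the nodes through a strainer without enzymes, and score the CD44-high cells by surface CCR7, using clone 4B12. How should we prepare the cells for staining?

Most people would worry about digestion clipping the receptor, but you use no enzymes. I'm more concerned that you are judging an amount from one binding site, in cells from different surroundings. A probe reports only the sites it can reach, so whichever sample has more of them covered looks poorer. Microscopists meet this when routine fixation makes neurons seem to lack nitric oxide synthase, probably by hiding it from the antibody.

Your inflamed nodes may hold more chemokine, so you could undercount their central memory cells and call them effectors.

Bound chemokine, especially CCL19, can block 4B12 while CCR7 remains on the surface. Labs disagree about this, so test it on your cells. Keep each suspension cold and divide it. Before adding antibodies, give one half ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds, and mock-wash the other. Neutralize immediately in excess cold buffered medium, wash twice and stain identically, with a viability dye. If the inflamed samples rise while resting ones hold steady, masking is likely, and you should score the stripped cells and report both counts.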